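Why might a trusted inhibitor give a misleading answer? Lake ecologists use BES to silence methane-making microbes. In oxygenated water it can also stimulate methane production, possibly through photosynthetic bacteria, so an unchanged rate could conceal real inhibition offset by new production.

Immunologists inject clodronate liposomes into the mouse abdomen to remove resident macrophages. The liposomes drain into blood and destroy most liver macrophages too, so abdominal cells may get undeserved credit. Either way, the outcome includes an action that nobody ordered.

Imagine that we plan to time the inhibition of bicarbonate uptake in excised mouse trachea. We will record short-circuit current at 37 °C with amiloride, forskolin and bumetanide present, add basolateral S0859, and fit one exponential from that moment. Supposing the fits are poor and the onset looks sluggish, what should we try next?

Before raising the dose, notice that we too have assumed a single action. Our current is a total, like the lake's methane, and an opposing response would hide inhibition. Unlike the liver's loss, though, this side effect is fleeting, so waiting can help. In human bronchial cultures, S0859 transiently raises current despite CFTR block. CaCCinh-A01 inhibits that rise, suggesting calcium-activated chloride channels. Mouse trachea also shows a transient, which we could misread as slow drug penetration.

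Time it in CFTR-blocked tissue, and refit after it ends. Don't count on suppression: in mouse trachea a transient persists at 30 µM CaCCinh-A01, and the blocker can inhibit the cAMP response, so you would have to show both that the rise goes and that the stimulated current stays. Nor should you subtract the blocked trace unless it returns to baseline, because S0859 can lower current without CFTR. If the transient covers most of the decline, report only plateau inhibition.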